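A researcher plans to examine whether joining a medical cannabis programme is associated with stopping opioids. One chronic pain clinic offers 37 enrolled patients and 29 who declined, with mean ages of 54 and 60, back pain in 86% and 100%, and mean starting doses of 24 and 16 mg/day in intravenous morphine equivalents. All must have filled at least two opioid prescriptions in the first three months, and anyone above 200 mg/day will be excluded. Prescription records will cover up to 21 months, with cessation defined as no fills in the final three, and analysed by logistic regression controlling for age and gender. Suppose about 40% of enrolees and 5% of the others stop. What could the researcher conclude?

The groups differ at baseline: enrolees are younger, less uniformly back pain patients, and start on a dose half as high again. The dose gap would matter if the outcome were milligrams reduced, because high doses have further to fall and tend to drift back towards the average. Here the outcome is stopping altogether, which is generally harder from a higher dose, so that imbalance would, if anything, work against the enrolees.

The other differences are too small to account for the result. Age is in the model, and six years is unlikely to produce an eightfold difference in cessation. Only about five enrolees lack back pain. Even if all five were among the roughly 15 who stopped, removing them would leave 10 of 32, or about 31%, against 5%.

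The researcher could therefore conclude that, in this clinic, joining the programme is associated with a substantially greater likelihood of ceasing to fill opioid prescriptions, by about 35 percentage points. The crude odds ratio is roughly 13. With only one or two comparison patients stopping, its confidence interval will be wide, so the direction is much firmer than the size. Because patients chose whether to enrol, and those wanting to leave opioids may have been likelier to do so, the finding is an association, as the study set out to test. Establishing how much cannabis itself contributes would take a randomized trial.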